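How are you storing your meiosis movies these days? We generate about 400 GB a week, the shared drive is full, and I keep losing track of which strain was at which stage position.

At roughly 20 TB a year, I'd ask for institutional research storage first. Failing that, buy a NAS with 60 TB or so usable, plus a backup elsewhere, since RAID alone won't protect you.

1. Keep raw movies read-only, in one folder per dated run, and put only projections and crops on the shared drive.
2. Compress losslessly, which often saves a third to a half. Verify checksums on transfers before deleting anything.
3. Name stage positions with the strain number as you mark them, so the identity travels with the images.
4. Save a CSV beside each run listing position, well, strain and condition.

For old runs, the stage coordinates in the metadata can often tell you which well each movie came from, and Bio-Formats in Fiji will display them.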